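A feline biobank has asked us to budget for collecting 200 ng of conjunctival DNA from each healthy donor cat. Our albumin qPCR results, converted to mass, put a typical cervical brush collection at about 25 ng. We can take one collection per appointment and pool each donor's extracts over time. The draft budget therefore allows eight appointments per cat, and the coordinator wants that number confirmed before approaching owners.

Measured DNA yield belongs to the collection device as well as to the eye. It is the product of the cells contacted, the DNA per cell and the fractions detached, retained and released. A stiff brush mainly favours detachment, so its 25 ng need not be the ceiling. From healthy cats, a small, soft flocked swab tends to recover around five times more.

If switching multiplies yield by R, then k appointments supply k × 25 × R ng. The number required is therefore 200/(25 × R), rounded up. With R near five, that means two appointments instead of eight.

The size of the gain is uncertain for other models and extraction kits, so measure R before committing money. In donors without inflammation or infection, randomly allocate one eye to each device and use the biobank's own extraction. Average the within-cat differences, brush Ct minus swab Ct, to get D. Then R = (1 + E)^D, where E is the assay efficiency. Budget from R's lower confidence limit, with spare appointments for donors who yield little.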